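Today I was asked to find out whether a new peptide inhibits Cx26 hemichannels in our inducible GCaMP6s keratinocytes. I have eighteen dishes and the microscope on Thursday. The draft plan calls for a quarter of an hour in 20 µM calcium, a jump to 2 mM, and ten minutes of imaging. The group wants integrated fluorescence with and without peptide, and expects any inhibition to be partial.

To see partial inhibition I need a large control response, so that 20 µM worries me. It makes sense for gating, but I will be integrating the whole cellular response. Much of that comes from the slow wave at two to three minutes, well after the entry spike, and such a low soak can wipe it out. Perhaps the stores empty, though that is unproven.

I will change the soak to 60 µM at room temperature and induce on Wednesday. The cutoff is poorly established, so my first dishes will cover 20, 60 and 100 µM, each with and without 100 µM flufenamic acid. I will test the peptide where controls keep both phases and the blocker makes the clearest difference, alongside uninduced cells.

Each dish gets one run, beginning with 20 seconds of baseline and ending with about 0.4 µM ionomycin, which must give the tallest peak. I will divide mean F − F0 by its ionomycin maximum and integrate the ten minutes after the jump. If controls only spike, I will recheck both buffers before interpreting anything.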